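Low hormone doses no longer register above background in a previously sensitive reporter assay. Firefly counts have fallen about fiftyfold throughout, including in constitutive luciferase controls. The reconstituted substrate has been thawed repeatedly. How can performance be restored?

Replace the substrate with a freshly reconstituted vial. Repeated thawing degrades firefly reagent, and a fiftyfold loss that includes constitutive controls points to detection rather than hormone signalling. Weak responses have probably just dropped below instrument background.

Before repeating the experiment, read one control lysate with old and fresh reagent, both at room temperature. Include purified luciferase or a previously good lysate stored at −80 °C if you have either. Recovery with fresh reagent confirms the cause. Otherwise, check the following:

- If the known good sample is also dim, check the luminometer's gain, integration time and filters, and confirm that you are using white plates. Add reagent by hand to test for a failing injector.
- If only recent lysates are dim, suspect poor transfection or lysis, especially if Renilla has also fallen. Check transfection with GFP, make fresh lysis buffer and shake for 15 minutes. If expression remains poor, use a new plasmid prep and low-passage cells.

Freeze the new reagent in single-use aliquots at −80 °C, protected from light, and observe the kit's storage limit. Raising the gain won't rescue spent reagent, because it amplifies background too.

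Once control counts recover, repeat a full dose response with vehicle and cell-free blanks. Keep aliquots of one bright lysate to test before each run, so you catch any decline before using up samples.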